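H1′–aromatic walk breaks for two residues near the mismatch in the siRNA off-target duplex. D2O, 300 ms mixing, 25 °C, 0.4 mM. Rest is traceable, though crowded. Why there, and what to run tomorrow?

Most likely the mismatch is exchanging between conformations on the microsecond to millisecond timescale, broadening its own and neighbouring resonances. Next comes altered stacking or a bulged base, which lengthens the sequential distances. The peaks could also simply be overlapped, or an upfield-shifted H1′ could be lost near the residual water. Your 300 ms mixing time is reasonable, given that the rest walks.

Tomorrow, start with 1D spectra and short TOCSYs, about 50 ms mixing, at 15, 25 and 35 °C, staying well below the melting temperature. Count the H5–H6 peaks against your pyrimidines. Missing or broad peaks that change with temperature indicate exchange, while a peak that separates into two indicates overlap. If the missing residues are purines, watch their neighbours and any resolved H8 or H2 lines.

Then run an overnight 300 ms NOESY at whichever temperature looks best. I'd expect 35 °C to win, since warming speeds both exchange and tumbling, although cooling sometimes traps one state. Changing temperature also moves the water off anything underneath. If you have 500 µL, concentrating into a Shigemi tube gets you to about 0.7 mM.

Sharp resonances with intraresidue NOEs but no sequential ones point to altered geometry. Look for NOEs that skip a residue, suggesting an extruded base, and bridge the gap using adenine H2 contacts to the next H1′ and across the strand. If time allows, add a 60 to 80 ms NOESY. It picks out the strong sequential H2′ to H6/H8 contacts of A-form steps, and an H8–H1′ peak rivalling H5–H6 flags a syn purine. A weak peak doesn't exclude syn if the lines are broad.

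If the gap persists, run a NOESY in 90% H2O at 5 to 10 °C to check the flanking pairs, and compare with the fully matched duplex. After that, a strand with carbon-13 labels at those residues is the most direct way to find them. If the mismatch is G–G, suspect a Hoogsteen pair swapping between syn–anti and anti–syn, and first try N1-methylguanosine at one of the two positions to trap it as syn. Check that its C8 lies roughly 4 ppm downfield of anti values and that the remaining iminos barely move.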